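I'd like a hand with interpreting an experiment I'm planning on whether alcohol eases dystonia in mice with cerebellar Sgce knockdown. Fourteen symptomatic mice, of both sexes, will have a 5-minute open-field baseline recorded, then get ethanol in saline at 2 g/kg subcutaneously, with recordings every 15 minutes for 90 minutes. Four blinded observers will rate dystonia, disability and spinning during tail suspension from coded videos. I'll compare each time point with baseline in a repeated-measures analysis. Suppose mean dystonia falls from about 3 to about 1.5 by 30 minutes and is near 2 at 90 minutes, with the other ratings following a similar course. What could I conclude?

From the mouse's side, the session begins with handling and an unfamiliar arena, followed by restraint, an injection and repeated lifting by the tail. Arousal could inflate the baseline, and habituation could then lower later scores. To explain the result, though, this would have to halve an established dystonia within 30 minutes and then partly wear off. Habituation should persist or deepen, while injection and repeated suspension are more likely to aggravate dystonia. Without a saline group its contribution cannot be measured, but it is probably small.

Meanwhile, ethanol is entering the brain. Levels should peak within roughly 15 to 40 minutes, at perhaps 150 to 200 mg/dl, and then decline, with a substantial amount remaining at 90 minutes. The animal is therefore exposed at every recording, and marked improvement followed by partial relapse fits that exposure well.

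The mouse will also be somewhat unsteady and cooler, so it might show fewer abnormal postures simply because it moves less. However, 2 g/kg is well below the roughly 3.5 to 4 g/kg that usually abolishes righting, and mice generally keep walking. Sedation or ataxia strong enough to hide half the dystonia should worsen a disability rating based on locomotion, yet disability improves here. Reduced spinning alone would be weak evidence, but better function makes simple masking unlikely. The existing videos can confirm that the animals are walking during the improved periods.

The reasonable conclusion is that ethanol acutely and substantially eases the motor signs in these mice, with benefit evident by 30 minutes and waning by 90. A saline session in the same animals would refine the size of the effect. The experiment would not show that ethanol acts in the cerebellum, that the response is specific to Sgce loss, or that non-intoxicating doses work.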